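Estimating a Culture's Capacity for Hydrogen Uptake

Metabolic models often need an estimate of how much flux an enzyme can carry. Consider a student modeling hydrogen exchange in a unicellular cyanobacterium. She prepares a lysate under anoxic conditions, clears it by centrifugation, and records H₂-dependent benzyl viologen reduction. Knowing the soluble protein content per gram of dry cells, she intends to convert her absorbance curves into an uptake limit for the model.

The lysate went straight from centrifuge to assay, with all its small molecules and no added thiol. Such material can understate activity about twofold despite anoxic handling, and the model would inherit that error.

The remedy is anaerobic desalting followed by reduced glutathione. Pass 0.5 mL through a 5 mL desalting column equilibrated with anoxic buffer, collecting the protein in about 2.5 mL. Determine its concentration, then bring it to 0.5 mg/mL and 2.5 mM fresh reduced glutathione. Dilute elevenfold into H₂-equilibrated buffer at 30°C, with 1 mM dye, and monitor 545 nm for about 200 minutes.

Specific activity, in µmol H₂/min/mg, is sV/(2am). Here s is the steepest blank-corrected 30-minute slope in absorbance per minute, V is assay volume in mL, a is absorbance per mM of reduced dye, and m is milligrams of protein assayed.

Because support for the treatment is limited, include untreated and desalted-only portions. Even the improved value is a net dye-reduction rate, possibly below substrate saturation, and should not become a strict cellular ceiling.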